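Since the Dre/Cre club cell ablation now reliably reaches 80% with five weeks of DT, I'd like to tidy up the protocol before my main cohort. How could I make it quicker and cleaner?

I'd shorten the DT course first. DT usually kills receptor-bearing cells within two or three days, so you may be reaching 80% in the first week. Later doses may just remove replacement cells, and mice can develop neutralising antibodies after about two weeks. A long course also mixes injury with repair, which makes the results harder to interpret.

Run a small pilot with three or four mice per group, comparing three consecutive daily doses with five doses on alternate days. Keep your current dose if it is well tolerated (10 to 25 µg/kg intraperitoneally is a common range), and collect lungs three days after the last injection. Include saline-treated mice of the full genotype and DT-treated littermates lacking DTR. Weigh them daily and watch their breathing, since faster ablation can be harder on them.

Stain the survivors for SCGB1A1 and DTR, or its linked reporter. If they express DTR, increase the dose modestly or add doses. If they don't, more toxin won't help, and the limit is recombination or replacement from unlabelled cells. The labelled fraction in your saline group will separate those two. If either driver is inducible, four or five tamoxifen doses at 75 to 100 mg/kg are typical, followed by two to three weeks of washout.

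For cleaner data, use single-use aliquots from one DT lot stored at minus 80°C, inflate lungs at a fixed pressure, and count blind per millimetre of basement membrane at matched airway levels. Check alveolar type 2 cells too if you rely on Scgb1a1, as some express it. Airway delivery of DT is worth trying if you see toxicity outside the lung, although coverage is patchier.

Take the shortest schedule that matches your 80%. If you need sustained depletion, add twice-weekly maintenance doses and confirm the loss at the endpoint. If neither short course comes close, your five-week protocol is a reasonable fallback. Before committing to weeks of DT, check for cell death and fibrosis in littermates carrying only the broader driver and DTR, given the same DT and any tamoxifen. That driver leaves its whole lineage behind a single stop cassette, so slight leak could cause cumulative injury that DTR-negative controls would miss.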